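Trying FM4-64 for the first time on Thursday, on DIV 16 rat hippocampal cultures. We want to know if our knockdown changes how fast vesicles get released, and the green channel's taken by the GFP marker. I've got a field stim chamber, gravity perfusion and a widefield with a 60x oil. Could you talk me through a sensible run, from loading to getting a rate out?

I'd load and unload electrically, then fit each bouton's decay. Use Tyrode's with 10 µM CNQX and 50 µM APV throughout to stop recurrent firing, at a constant temperature.

1. Set up roughly 510 to 560 nm excitation and emission above 640 nm. Check GFP bleed-through on an unstained coverslip.
2. Add 10 µM FM4-64 and give 600 pulses at 10 Hz (1 ms, about 10 V/cm). Leave the dye on another 60 s for endocytosis to finish.
3. Wash for ten minutes at 2 mL/min in low calcium saline. Add the dye scavenger ADVASEP-7 at 1 mM to cut background, and keep it flowing from here on. FM4-64 leaves membranes slowly and can be taken back up despite perfusion, making release look slower.
4. Restore 2 mM calcium, take a GFP image, and record two minutes of baseline, one dim frame every 2 s.
5. Give 1,200 pulses at 10 Hz with perfusion running. Rest, then repeat to find the unreleasable background.
6. Align the frames and pick puncta on GFP-positive axons, since the knockdown must be presynaptic. Subtract that background, normalise to baseline, correct for bleaching using an unstimulated run, and fit an exponential.

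Expect a tau of tens of seconds, and report 1/tau as the rate. Compare with a scrambled control across at least three cultures, averaging boutons within each coverslip.

The scavenger's benefit may not hold everywhere, so try GFP-free coverslips with and without it. With scavenger, the less sticky FM2-10 should destain no faster than FM4-64.

Bring a spare coverslip for practice. If nothing loads, try 90 s of 50 mM potassium with dye. If that works, suspect the stimulator.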